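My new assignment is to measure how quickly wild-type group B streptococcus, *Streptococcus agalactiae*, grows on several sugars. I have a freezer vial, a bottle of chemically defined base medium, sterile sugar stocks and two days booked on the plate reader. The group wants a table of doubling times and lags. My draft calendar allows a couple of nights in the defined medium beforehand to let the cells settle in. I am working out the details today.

Those settling-in nights have to go. In this species, defined medium can favor cells with mutations in *fabT*, the gene for the repressor of fatty acid synthesis, and even a single overnight may enrich them. I could get lovely curves and wrongly label them wild type. What I need most is to limit generations in that medium. Using log2(final OD/starting OD), a run from 0.05 to 0.8 costs four, while an overnight and subculture could add ten or more.

So I'll streak onto Todd Hewitt agar and give three colonies one night each in Todd Hewitt broth, where this selection hasn't been observed. Next morning I'll dilute into more broth, wait for an OD600 of roughly 0.4, and set aside pellets for reference. After two washes in sugar-free base, the cells go straight into the plate at 0.05, including wells without sugar to show background growth.

They can do their adjusting there. I'll drop the first doubling or two, fit where ln(OD) is straight, and tabulate ln(2)/slope with lag beside it. Only if nothing straightens out will I allow two or three preliminary doublings in defined medium that same day.

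The plate itself could select mutants too, so I need *fabT* primers. I'll send bulk PCR products from each inoculum and every condition's endpoint for Sanger sequencing, because single colonies could miss a mixture. Double peaks or suddenly overlapping traces are my warning signs. Mutant height over combined mutant and wild-type height gives a rough fraction, though variants below 15–20% could slip past. Anything that takes off late goes back through Todd Hewitt for a retest, where a lasting advantage would point to mutation.

The evidence is narrow, and our strain and recipe may behave differently. Before restoring those overnights, I'd want triplicates to remain wild type after one and three passages in both media.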